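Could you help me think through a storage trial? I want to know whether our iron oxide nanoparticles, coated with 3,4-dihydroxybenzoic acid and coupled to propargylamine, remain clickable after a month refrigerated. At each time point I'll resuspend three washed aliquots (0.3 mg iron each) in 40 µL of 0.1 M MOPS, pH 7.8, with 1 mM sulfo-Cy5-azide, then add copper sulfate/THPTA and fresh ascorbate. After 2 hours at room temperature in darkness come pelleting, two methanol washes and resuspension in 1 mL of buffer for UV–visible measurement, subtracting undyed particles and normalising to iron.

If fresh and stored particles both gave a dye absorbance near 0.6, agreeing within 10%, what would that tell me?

I'll start with how much dye that is. Taking an extinction coefficient near 250,000 per molar per centimetre and a 1 cm path, 0.6 means roughly 2.4 nmol, or 6% of the 40 nmol offered. The dye supply therefore isn't capping the signal.

Could that much simply stick? Subtracting undyed particles wouldn't reveal it, and sulfonates can associate with iron oxide. But the catechol occupies surface sites much more strongly, leftover carboxylates should repel the anionic dye at pH 7.8, and MOPS supplies a hundredfold excess of competing sulfonate. Methanol should then remove hydrophobically held dye, and two generous washes leave little trapped liquid. I'd expect a small background, well short of 0.6.

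Next I wonder about copper and ascorbate, which can etch iron oxide and generate dye-bleaching oxidants. Near-neutral pH and THPTA limit the damage, and it would lower the signal at both time points. It would have to differ conveniently between them to conceal real deterioration, which seems unlikely.

I'd read the result as showing that the particles remain clickable after a month, giving the same labelling within about 10% under these conditions. That doesn't establish that every alkyne survived, since the dye may label only a fraction of them. An aliquot given dye without copper at each time point would cheaply measure the background, and I'd expect it to retain little colour.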